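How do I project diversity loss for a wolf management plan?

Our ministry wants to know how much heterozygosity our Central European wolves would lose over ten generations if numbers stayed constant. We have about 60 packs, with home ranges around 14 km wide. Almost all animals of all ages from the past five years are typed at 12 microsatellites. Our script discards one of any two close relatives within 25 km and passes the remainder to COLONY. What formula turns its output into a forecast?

Best answer: The fraction lost through drift after t generations is 1 − (1 − 1/(2Ne))^t, assuming no immigration. However, fix that 25 km setting before you plug in an effective size, Ne.

A wide filter looks harmless because removing siblings should push Ne upward. In a near-census, filtering beyond the home range can do the reverse, taking off something like two fifths. For illustration, the formula gives an 8% loss at Ne = 60, but 13% at Ne = 36, which could change the ministry's decision.

Set the script to thin first-degree pairs within about 14 km, then rerun COLONY using full likelihood and a suitable mating system. Compare the answer with demography. Without lifetime breeding records, the number of packs is a rough stand-in for European wolves, so look for something near 60.

This reversal has little replication and no confirmed cause, so also run 10 and 25 km and list the estimates alongside the numbers of animals retained. Base the forecast on the distance that demography supports, and present the others as sensitivity checks.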